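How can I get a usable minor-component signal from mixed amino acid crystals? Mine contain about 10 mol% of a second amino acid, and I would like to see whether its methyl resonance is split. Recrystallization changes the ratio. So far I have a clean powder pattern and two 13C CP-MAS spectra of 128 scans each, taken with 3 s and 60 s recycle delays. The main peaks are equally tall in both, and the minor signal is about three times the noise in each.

CP signals come from proton magnetization that rebuilds between scans, so their height depends on the delay relative to proton T1. When T1 runs to hundreds of seconds or more, averaging becomes impractical, and dry milling with anhydrous CuCl2 is worth considering.

Your peaks are no taller at 60 s than at 3 s. Very slow relaxation would have made them nearly twenty times taller. Your protons therefore recover within about three seconds, and copper would risk altering the crystals for little benefit.

Just collect more scans on the same rotor. Keep the 3 s delay, or measure T1 by saturation recovery and use 1.3 times that, provided your probe's duty cycle permits it. Check the CP match and decoupling on the strong peaks.

Signal-to-noise grows with the square root of the scan count, so going from 3 to 30 requires 12,800 scans, or about eleven hours at your present shorter delay. Process with little line broadening, then compare the residuals from one-peak and two-peak fits.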